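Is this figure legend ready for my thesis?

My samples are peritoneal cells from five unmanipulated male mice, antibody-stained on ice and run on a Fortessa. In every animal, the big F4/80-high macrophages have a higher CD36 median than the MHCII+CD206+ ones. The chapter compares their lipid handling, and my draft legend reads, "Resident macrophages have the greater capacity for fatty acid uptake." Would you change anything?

Best answer: That legend probably names the wrong winner. Your CD36 pattern is the expected one, but in resting peritoneum the dimmer, smaller MHCII+CD206+ population takes in more BODIPY C16. Its higher CPT1A, mitochondrial potential and Cd36/Pparg expression are better clues than its size or surface stain. MHCII-high cells also put more CD36 on their surface within 20 minutes of warming, possibly from an internal pool that your antibody never reached.

For now, write "Residents show higher surface CD36 when stained on ice." To say anything about uptake, suspend a million cells in 200 µl RPMI plus 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Allow 20 minutes at 37 °C, do two cold washes with BSA buffer, label with viability dye and surface antibodies, and go directly to the Fortessa. Plot the two subsets joined by mouse and use a paired test.

I would also show warmed CD36 divided by cold CD36 for each gate, with background removed. A value above one helps explain to your examiners why staining and uptake disagree.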